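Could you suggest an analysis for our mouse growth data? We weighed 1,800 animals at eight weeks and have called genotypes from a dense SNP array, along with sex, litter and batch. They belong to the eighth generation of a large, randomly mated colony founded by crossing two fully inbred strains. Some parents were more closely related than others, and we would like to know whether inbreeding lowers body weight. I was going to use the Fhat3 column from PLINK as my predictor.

Fhat3, also called F_UNI, is a reasonable choice here. It runs into trouble when depression comes from rare recessive alleles, as it apparently does in outbred humans. Chance homozygosity at common markers then says little about the causal loci and flattens the slope. In that setting, one uses F_ROH, the proportion of the genome in homozygous runs longer than 1.5 Mb.

Your colony descends from just two inbred strains. Apart from new mutations, every segregating allele started at a frequency of one half, and eight generations in a large colony will have left nearly all of them common. Informative markers closely track which founder supplied each segment, so marker homozygosity reflects causal homozygosity.

Keep well-called, polymorphic autosomal SNPs and run `--ibc`. Regress weight on Fhat3, sex and batch in a mixed model accounting for litter and relatedness. Report the slope per unit inbreeding with its confidence interval.

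Findings on estimator performance vary between labs, so check the premise by confirming that your informative markers still have intermediate allele frequencies.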